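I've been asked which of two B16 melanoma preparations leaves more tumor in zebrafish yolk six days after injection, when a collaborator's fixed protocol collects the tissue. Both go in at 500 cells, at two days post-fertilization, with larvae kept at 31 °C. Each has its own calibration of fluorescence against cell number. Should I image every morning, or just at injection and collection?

Unequal brightness would be most people's concern, but the separate calibrations cover it. I'm more struck by the long blind interval in the second option, since gains made early can be wiped out before a late reading. B16 can swell in yolk for three days and then fall away, probably through rejection. Reports differ between labs, so anyone claiming a growth rate should check the curve in their own fish.

For that to mislead me, however, I'd have to infer early growth from what remains. My question is how much remains. A preparation that peaks magnificently and disappears before collection is useless to our collaborator, and no intermediate photograph could change the ranking on that day.

I'll image at injection and on day six, convert fluorescence to cell number, and recommend whichever preparation leaves more.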